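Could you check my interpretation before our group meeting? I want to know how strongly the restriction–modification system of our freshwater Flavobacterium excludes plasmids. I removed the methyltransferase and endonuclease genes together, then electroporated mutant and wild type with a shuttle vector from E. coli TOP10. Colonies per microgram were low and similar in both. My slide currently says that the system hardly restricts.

Your deletion also removed methylation, which can keep a methylation-dependent nuclease silent. Once released, that enzyme could destroy your methylated vector and conceal the loss of restriction. Its prevalence is unknown, so test it.

Inactivate just the endonuclease, and divide that strain's efficiency by wild-type efficiency using unprotected vector. Then transform your existing mutant with vector isolated from itself and from wild type. Strong preference for its own suggests a replacement barrier; restoring the methyltransferase should then help only methylated DNA. Meanwhile, write "Net transformation was unchanged, and the system's contribution is undetermined."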